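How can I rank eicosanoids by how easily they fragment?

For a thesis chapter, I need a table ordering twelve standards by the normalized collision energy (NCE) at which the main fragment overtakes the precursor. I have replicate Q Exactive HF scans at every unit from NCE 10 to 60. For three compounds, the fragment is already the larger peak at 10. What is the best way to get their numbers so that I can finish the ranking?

Most people would fit all the points and extend the curves backward until they cross. That would give you an unsupported ranking. On this instrument, mediator spectra often barely change below about NCE 18, so your lowest settings may be repeats of one measurement.

Overlay 10, 18 and 20 for each compound, then use neighboring settings to find where change first exceeds replicate scatter. Fit from that edge upward, and accept only crossings above it. List your three compounds together as "crossover unresolved", with no order among them.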